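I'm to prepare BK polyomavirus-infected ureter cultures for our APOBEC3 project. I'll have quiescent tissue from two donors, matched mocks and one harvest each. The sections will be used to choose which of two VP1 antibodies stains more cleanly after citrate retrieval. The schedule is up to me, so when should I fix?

Ordinarily I'd stop once viral protein is plentiful. But I get only one look at slow tissue, and an early look can make a late response seem absent. That happens with APOBEC3 here. It can be nearly invisible at day 14 despite widespread infection, and needs about day 21, when it shows mostly in virus-negative cells beside those being extruded.

Could missing it change my answer? Only if I were scoring it. I'm ranking two antibodies against a viral protein that can already be widespread at two weeks. My sections may well lack APOBEC3, and both antibodies will still have the same target to find.

I'll fix at day 14, stain adjacent sections with the two antibodies, and keep the one that marks infected cells clearly with less background on the mocks.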